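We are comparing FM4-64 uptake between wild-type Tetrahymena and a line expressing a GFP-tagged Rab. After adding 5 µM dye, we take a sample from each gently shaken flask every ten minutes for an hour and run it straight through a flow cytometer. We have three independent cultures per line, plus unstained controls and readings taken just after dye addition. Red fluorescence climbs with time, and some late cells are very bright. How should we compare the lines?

Compare the uptake curves in the usual way, with the bright cells included. Late dye accumulation needs special scrutiny when live Tetrahymena have been held still under a coverslip, especially in polyethylene oxide, where apparent multivesicular phagosomes can form and concentrate FM4-64. Yours swim in a flask until they are measured, so there is no time on a slide to account for.

Gate out debris and doublets by scatter and pulse shape, applying the same criteria to both lines. Check that the brightest events are within the detector's range, and use the tagged line without dye to assess GFP spillover into the red channel.

For each sample, take the median red fluorescence and subtract that culture's initial reading, which approximates background plus surface staining. Plot these values against time. Calculate one early slope or area under the curve per culture, and compare the lines with cultures as your replicates. Show the distributions as well, and describe the result as cell-associated dye, since the cytometer does not identify which compartments contain it.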